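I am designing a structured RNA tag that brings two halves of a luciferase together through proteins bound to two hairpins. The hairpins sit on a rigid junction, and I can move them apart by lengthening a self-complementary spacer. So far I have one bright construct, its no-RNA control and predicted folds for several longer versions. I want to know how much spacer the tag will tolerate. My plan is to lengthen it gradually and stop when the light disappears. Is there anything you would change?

Your spacer is self-complementary, so lengthening it builds a helix that rotates one hairpin as it moves it away. The first dark construct will probably mark a bad orientation, and stopping there would miss longer tags that work.

Count the added base pairs in each fold relative to your bright construct, starting from half the added nucleotides. Allow roughly 33 degrees and 0.28 nm per pair. Applying those values per nucleotide doubles both estimates and can reverse your ranking.

Rank by angle first and distance second. Around 8 to 12 added nucleotides should approach a half turn and fall near background, which flexible protein linkers are unlikely to fix. Around 18 to 22 should approach a full turn and recover part of the light.

These positions are inferred from one scaffold family, so build a series spanning at least 20 added nucleotides and continue through the dark region. Compare fold change over the no-RNA control at matched RNA amounts, and check dark tags for misfolding. A rebound supports an orientation effect, because distance alone predicts a steady decline.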